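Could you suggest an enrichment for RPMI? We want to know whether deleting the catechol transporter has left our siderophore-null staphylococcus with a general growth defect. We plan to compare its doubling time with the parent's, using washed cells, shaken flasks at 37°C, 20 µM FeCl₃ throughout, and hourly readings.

An undefined supplement can bring an active ingredient nobody ordered, so that the baseline is already treated. Human UDP-glucose dehydrogenase made in bacteria, for instance, arrives carrying a mimic of its own inhibitor.

Casamino acids, the usual enrichment, can carry catechol-like compounds that deliver iron through the transporter you deleted. In iron-poor medium, that can let the parent grow without added ligand while the mutant fails. But this advantage requires iron to be scarce, and your flasks all contain enough ferric chloride for both strains to grow without that route.

Go ahead with 1% casamino acids. Start both strains at the same density and fit doubling times over exponential growth. A reproducibly slower mutant would point to a defect beyond catechol-iron uptake.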